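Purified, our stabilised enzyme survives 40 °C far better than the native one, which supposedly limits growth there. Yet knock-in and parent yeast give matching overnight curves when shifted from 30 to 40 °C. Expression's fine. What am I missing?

My best bet is that one overnight is too short. A benefit can stay hidden for a day or two, possibly because enzyme and product made at 30 °C cover the first doublings.

- Test this first by passaging five lineages per strain at 40 °C, resetting to OD600 0.1 in prewarmed medium every 24 hours for about seven passages. Continue even if the first two match, and compare 24-hour densities once both strains stabilise. Also spot dilutions at 39, 40 and 41 °C.
- If the medium supplies the pathway's product, switch to one that makes the enzyme necessary.
- If growth still matches, assay activity in extracts from the hot cultures. If both retain it, the native enzyme is protected inside cells. If only the knock-in does, something else limits growth. If neither does, you need more stability.

For a small advantage, competing marked strains is more sensitive than comparing curves.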